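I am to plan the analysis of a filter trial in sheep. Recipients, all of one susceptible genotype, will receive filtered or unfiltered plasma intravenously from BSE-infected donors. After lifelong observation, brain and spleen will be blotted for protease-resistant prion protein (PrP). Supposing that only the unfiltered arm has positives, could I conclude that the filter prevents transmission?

Inherited resistance would not explain it, since the genotypes match. But I would be equating one missing marker with the absence of every form of infection, and variants need not carry the marker. Primers aimed at a gene trap's expected RNA junction fail in this way when splicing removes their site, though the RNA is there.

Mice given vCJD blood, particularly plasma, can have deposits detectable only by cord immunohistochemistry, or transmissible illness without detectable abnormal PrP. In sheep I can only suspect this, but it would make altered disease look like protection.

So I could claim only less blot-positive disease. To go further, I need gait records and immunostained cervical, thoracic and lumbar cord from every sheep, healthy survivors included, with brain and cord lesions scored blind against aged uninfected controls. I will recalculate protection with deposit-positive animals added, and again with those showing only unexplained signs or lesions.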